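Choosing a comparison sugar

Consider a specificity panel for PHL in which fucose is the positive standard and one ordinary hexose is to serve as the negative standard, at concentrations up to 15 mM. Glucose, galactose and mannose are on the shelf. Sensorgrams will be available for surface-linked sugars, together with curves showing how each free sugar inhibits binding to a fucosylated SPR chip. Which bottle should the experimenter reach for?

Most people would pick whichever sugar gives a blank sensorgram and the least inhibition. With PHL, that rule cannot find an inert sugar. All three hexoses compete poorly, yet galactose binds about as tightly as fucose, glucose binds in the low millimolar range, and only mannose is really weak. Galactose escapes notice because its pockets lie apart from the fucose sites and enclose the anomeric oxygen through which it would be linked.

Make the choice by isothermal titration calorimetry. With buffers matched, add twenty 2 µL portions of 20–50 mM sugar to 50 µM protein at 25°C, adjusting concentrations to finish severalfold above Kd. Include a fucose run, deduct the heats of sugar injected into buffer, and repeat featureless runs at a second temperature. For shallow curves, confirm that Kd is stable across several fixed stoichiometries.

Then compute occupancy as [sugar]/(Kd + [sugar]). Even a Kd of 60 mM gives one-fifth occupancy at 15 mM. Set galactose and glucose aside and titrate mannose. Use it if its occupancy is negligible, and otherwise test another sugar.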